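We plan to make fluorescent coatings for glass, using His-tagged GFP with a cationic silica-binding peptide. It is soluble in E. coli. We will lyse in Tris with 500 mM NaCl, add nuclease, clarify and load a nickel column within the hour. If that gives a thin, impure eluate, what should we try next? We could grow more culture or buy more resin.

Before buying anything, consider that your whole recovery passes through one short binding site, attached to a rather adhesive molecule. When such a site is obscured, material goes uncollected however much you supply. Neuroanatomists see something comparable when standard fixation makes nitric oxide synthase seem absent from neurons. The antibody's sites are probably masked, and gentler fixation reveals the enzyme.

Your fusion may be hiding its tag from nickel, within soluble aggregates or against host proteins. That cause is unproven, but poor capture of cationic fusions is common, and neither nuclease nor speed guarantees against it. A bigger culture could just send more product to waste, so blot the flow-through and wash first.

If the fusion is there, try sarkosyl. Add a 2% stock to fresh, unclarified lysate at one part to nine, and mix gently for 15–18 hours at room temperature. Centrifuge at 15,000 × g for 45 minutes at 4°C, filter and load. After washing, elute with a gradient to 500 mM imidazole containing 0.2% sarkosyl. Capture and purity can improve greatly with the GFP still folded. Dialyse out the detergent and check fluorescence before coating your glass.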